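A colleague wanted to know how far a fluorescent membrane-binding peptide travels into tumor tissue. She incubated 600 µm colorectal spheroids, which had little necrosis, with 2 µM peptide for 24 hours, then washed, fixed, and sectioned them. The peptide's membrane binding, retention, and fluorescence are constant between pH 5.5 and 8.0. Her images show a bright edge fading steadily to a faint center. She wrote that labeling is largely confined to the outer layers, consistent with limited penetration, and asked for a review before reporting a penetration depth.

Most people would first plot intensity against depth and read the decline as limited penetration, and here that is the right approach.

That expectation fails when acidity causes a probe to be retained. With pH-low insertion peptide (pHLIP) variant 3, a day at 2 µM in large, minimally necrotic spheroids can give a moderate nonspecific rim, a trough around 50-100 µm, and a far brighter core. The likely cause is the gradual accumulation of inserted peptide in the acidic interior.

Her dose, timing, and spheroids resemble that case, but her peptide binds and stays bound equally well throughout the relevant pH range. An acidic center has no special hold on it. She can finish the ordinary analysis as follows.

1. She should use the equatorial section of each spheroid, because an off-center cut makes shallow tissue appear deeper than it is.
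2. She should image all sections with identical settings and make sure the edge is not saturated.
3. She should subtract the background measured in unlabeled spheroids processed in the same way.
4. She should outline each surface and average the intensity in 20 µm bands moving inward.
5. She should divide each profile by the value in its outermost band and find the depth where it falls to one half, interpolating between bands.
6. She should report that depth and its spread across spheroids, together with the concentration, incubation time, and spheroid diameter. Each spheroid counts once, however many images she took.

There is no reason to add a non-inserting control to isolate an acid-dependent signal, or to subtract the rim, which is part of the distribution she wants to measure. Her number will describe peptide that remains after washing and fixation, and the faint center says nothing about the pH there. Her interpretation stands, and she can go ahead with the report.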